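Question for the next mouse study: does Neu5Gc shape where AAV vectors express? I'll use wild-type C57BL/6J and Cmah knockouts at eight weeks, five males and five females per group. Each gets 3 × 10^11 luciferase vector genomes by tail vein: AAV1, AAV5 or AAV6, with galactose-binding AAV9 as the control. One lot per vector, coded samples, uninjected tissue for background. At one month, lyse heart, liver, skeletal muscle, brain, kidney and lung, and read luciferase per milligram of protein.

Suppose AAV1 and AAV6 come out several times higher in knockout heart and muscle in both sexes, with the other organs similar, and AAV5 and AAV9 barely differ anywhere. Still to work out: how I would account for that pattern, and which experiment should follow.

Cmah loss replaces Neu5Gc with Neu5Ac, so the simplest account is that AAV1 and AAV6, close relatives that bind sialic acid, attach better to Neu5Ac-rich muscle. A general change in muscle permeability or luciferase expression should also have raised AAV9, so that is unlikely. AAV5 binds sialic acid through a different site and need not share the preference. Brain has little Neu5Gc anyway, and other steps may limit the remaining organs.

Neu5Gc therefore appears to restrict AAV1 and AAV6 in heart and muscle. Next, feed knockout myotubes Neu5Gc or Neu5Ac and measure cold binding and transduction, with sialidase and AAV9 controls. Neu5Gc should reduce both if attachment is the cause.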